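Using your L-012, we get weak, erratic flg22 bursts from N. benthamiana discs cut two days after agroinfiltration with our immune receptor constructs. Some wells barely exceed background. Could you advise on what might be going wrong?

The likeliest problem is the condition of the tissue. Agrobacterium itself triggers defence responses that can make a later flg22 burst weak and variable, and overexpressed immune receptors can start killing cells before damage is visible. Disc handling and the reagent mix are the next suspects.

One plate should separate these. Compare untreated, buffer-infiltrated, empty-vector and receptor-expressing tissue, using eight discs each, with and without flg22. If the empty vector weakens the burst, lower the OD600 to 0.1 to 0.2. If only your receptors do, cut discs at about 24 hours, omit p19 or use a weaker or inducible promoter. Leave some patches on the plant until day five to see whether they collapse.

If untreated tissue also responds poorly, add about 10 µM hydrogen peroxide to assay mix without a disc. It should light up immediately. If it doesn't, prepare fresh L-012 and horseradish peroxidase, and check that the reader has no emission filter selected. If it does, try fresh flg22, diluted in low-binding tubes, and look at your handling.

Cut 4 mm discs with a sharp punch from expanded leaves of four- to five-week-old plants, avoiding veins and syringe marks. Float them overnight on 200 µL water in a white plate so that the wound response subsides. Gently replace the water with 100 µL of fresh mix containing 20 to 50 µM L-012, 10 to 20 µg/mL peroxidase and 100 nM flg22. Keep acidic MES infiltration buffer out of the mix, since low pH reduces light output. Read immediately and for 45 to 60 minutes, at 0.5 to 1 second per well, expecting a peak at around 10 to 20 minutes. Store L-012 frozen in the dark as single-use aliquots.

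If the receptors still damage the tissue, cut discs from leaves carrying an inducible construct and induce for just a few hours before reading, with empty-vector discs from the same leaf as your reference.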